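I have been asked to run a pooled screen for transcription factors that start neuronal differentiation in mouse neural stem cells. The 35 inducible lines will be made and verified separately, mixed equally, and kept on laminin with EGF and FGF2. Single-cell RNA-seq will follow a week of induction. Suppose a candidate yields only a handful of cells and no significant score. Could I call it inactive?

The usual suspect would be a construct missing from the library, but verifying each line and mixing equally takes care of that.

What bothers me is the unobserved week. A response can peak and be cleared away while an experiment continues, leaving an endpoint that looks as though nothing happened. In mice given a toxic dose, blood markers of heart damage can surge and return to normal before the animals look ill, probably because release subsides and the markers clear quickly.

My marker is a population of cells. Those becoming neurons should stop dividing, while the growth factors keep the rest expanding. A handful of cells could thus mean a very effective factor, and I couldn't call it inactive.

In mouse embryonic stem cells in serum plus LIF, potent factors reshape expression within 12–24 hours and their cells are selectively lost by three days, so the first harvest goes at about 24 hours. I can only suspect similar timing here. I'll induce a few known strong and weak factors separately and follow markers, counts and death at 12, 24, 48 and 72 hours. Then I'll harvest the pool at the earliest clear response, and retest any dwindling candidate alone before rejecting it.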